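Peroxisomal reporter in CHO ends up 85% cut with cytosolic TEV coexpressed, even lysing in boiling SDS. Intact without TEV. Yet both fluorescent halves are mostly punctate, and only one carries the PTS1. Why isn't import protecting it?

My best bet is that some TEV is getting into the peroxisomes and cutting there. Cleavage in the cytosol should leave the half without the PTS1 diffuse, and boiling SDS makes cutting after lysis unlikely. Peroxisomes import folded complexes, so TEV could ride in bound to your reporter, and a little would process a lot. Check its construct for an accidental PTS1-like C terminus too.

The other good possibility is that cutting happens outside, but the halves stay associated and enter together. That becomes the favourite if your fluorescent proteins can dimerise, as ordinary CFP and YFP do.

The quickest distinction is to express the two halves as separate proteins without TEV. If the untargeted half forms peroxisomal puncta, it is piggybacking, so use unrelated monomeric proteins or add A206K to GFP derivatives. Include a peroxisome marker, since red proteins in particular can accumulate in lysosomes. If it stays diffuse, look for TEV inside by treating an organelle pellet with proteinase K, with and without Triton, and blotting for protected TEV.

Provided the halves don't associate, judge import by the untargeted half's ratio of peroxisomal to cytosolic brightness in background-corrected confocal images. Its location records whether import or cleavage came first, whereas blots can look the same for fast and slow import.

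If TEV is getting in and you need the reporter intact, lower TEV expression and induce it only after shutting off reporter synthesis and allowing about a day for import. Failing that, anchor it to the cytosolic face of the ER or mitochondria so it cannot be carried inside.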